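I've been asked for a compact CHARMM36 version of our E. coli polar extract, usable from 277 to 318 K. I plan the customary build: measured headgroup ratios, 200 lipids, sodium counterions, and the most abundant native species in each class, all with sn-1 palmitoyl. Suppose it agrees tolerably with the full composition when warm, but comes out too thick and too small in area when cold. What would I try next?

Picking the winner in each class is a biased way to sample anything. It exaggerates common features and erases rare ones, and a material made more regular in this way tends to order more readily.

The exaggerated feature in my build would be saturation, at 50% where the extract has roughly 37%. The erased ones would be unusual chain lengths and kink positions, which probably frustrate packing. Both fit a thick, tight bilayer in the cold. If I blamed sampling and simply ran longer, I could spend the allocation watching it order further.

So I'd change the chains, since the dominant native set can be too orderly by itself. I'd bring saturation down by giving PG two cy17:0 chains and no saturated one, keeping the rings at 9,10. That could still leave about 0.05 nm of excess thickness if 18:1 Δ11 were my only unsaturated chain. I'd therefore move the double bond inward, using non-native oleoyl, Δ9. My next mixture would be 72% POPE, 23% of that PG, and 5% cardiolipin with two palmitoyls, one oleoyl and one cy17:0.

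Experience elsewhere is mixed, so I'd repeat the comparison with the full composition, including microsecond replicates at 277 K. If the change works, area, thickness and trans fraction should track the reference in value and slope, with up to about 0.02 nm of extra thickness in the cold.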